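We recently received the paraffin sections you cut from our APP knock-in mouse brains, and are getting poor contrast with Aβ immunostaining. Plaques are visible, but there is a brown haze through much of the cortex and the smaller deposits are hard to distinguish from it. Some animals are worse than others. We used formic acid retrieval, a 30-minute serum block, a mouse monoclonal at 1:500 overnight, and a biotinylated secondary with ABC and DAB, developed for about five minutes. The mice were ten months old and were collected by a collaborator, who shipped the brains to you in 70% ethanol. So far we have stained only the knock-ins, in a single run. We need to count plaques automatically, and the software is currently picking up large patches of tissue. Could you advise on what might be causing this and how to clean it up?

The likeliest cause is your anti-mouse secondary binding endogenous mouse IgG, which varies between animals with perfusion quality. Ask your collaborator whether they were perfused, and which fixative was used.

Test adjacent sections from your worst animal, omitting reagents as follows:

- If haze disappears only when the secondary is also omitted along with the primary, use a mouse-on-mouse kit or a rabbit anti-Aβ primary.
- If it persists without either antibody, quench with 3% hydrogen peroxide for ten minutes and add an avidin/biotin block, or use polymer detection.
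- If omitting just the primary clears it, titrate from 1:1,000 to 1:4,000 and shorten DAB development.

Include a wild-type section if available. Haze confined to knock-ins may be real diffuse Aβ, or possibly an artefact of paraformaldehyde fixation followed by formic acid. To check, compare paraformaldehyde and Bouin's fluid on paired hemispheres at the next collection.

Once the background is controlled, restain all animals together and reset your threshold after colour deconvolution.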